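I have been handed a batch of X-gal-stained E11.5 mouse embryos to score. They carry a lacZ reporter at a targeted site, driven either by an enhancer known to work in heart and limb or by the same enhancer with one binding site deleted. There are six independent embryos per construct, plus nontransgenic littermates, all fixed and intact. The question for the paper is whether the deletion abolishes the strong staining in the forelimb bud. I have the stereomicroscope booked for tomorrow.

Does this job need histology? The enhancer is active in heart, and that is the setting in which an embryo can look unambiguous while liver staining goes unnoticed. The probable reason is that the liver is full of blood and lies right under the heart. If I had to declare the liver inactive, I would embed without xylene, to keep the blue product, and section it.

But the question concerns the forelimb bud. It is pale, projects from the body wall and can be viewed from both sides. Neither natural colour nor a neighbouring organ hides it, and the answer does not depend on the liver. Ordinary whole-mount scoring is right, so this is my plan.

1. I will check the genotyping records for correct targeting and confirm that both groups had the same fixation and staining time.
2. I will have a labmate code the tubes so that I score without knowing the construct.
3. I will check that the embryos are at comparable stages, and mark any with damaged forelimbs as unscorable.
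4. I will photograph each from the left and right under fixed lighting, adding dorsal and ventral close-ups of the buds.
5. I will record forelimb stain as present or absent against the nontransgenic littermates, noting its position and extent. A blue heart will be a useful sign that the staining worked.
6. I will decode the tubes and tabulate positive/scorable counts for each construct. With targeted integration, a pattern must appear in at least two independent embryos to count as reproducible.

If the intact enhancer stains the buds reproducibly and the deletion leaves them blank, I will report loss of detectable forelimb activity. If a smaller patch persists, I will describe that. The methods will say that embryos were scored in whole mount, and I do not need to book the microtome.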